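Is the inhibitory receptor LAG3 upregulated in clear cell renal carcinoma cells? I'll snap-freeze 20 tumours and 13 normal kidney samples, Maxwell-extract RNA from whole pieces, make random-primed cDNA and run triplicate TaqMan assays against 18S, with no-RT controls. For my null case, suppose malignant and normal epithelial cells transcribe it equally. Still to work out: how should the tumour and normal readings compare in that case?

I first need to ask what else differs between a piece of tumour and a piece of normal kidney. Whole-piece RNA comes from every cell present. Normal kidney is mostly tubular epithelium with few lymphocytes, whereas clear cell carcinoma is typically rich in T cells, including the chronically stimulated CD8 cells that express LAG3 strongly.

Would that be enough to matter? Epithelial LAG3 expression should be very low, so even a minority of lymphocytes could supply most of the transcript. As a rough illustration, if T cells rose from 1% to 10% of the tissue, their contribution would rise tenfold, or about three cycles, before allowing for higher expression per cell.

I can't rely on 18S to cancel this, because it corrects for total RNA without identifying its source. Ribosomal content per cell may differ between the tissues, but probably by too little to offset the infiltrate. The no-RT controls will look clean too, since lymphocyte LAG3 is real mRNA.

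So even with equal transcription in malignant and normal epithelium, I expect the tumours to read higher, with a lower LAG3-minus-18S Ct. The difference could well be severalfold, varying widely with infiltration, and would not show upregulation in carcinoma cells. Measuring CD3E and CD8A in the same cDNA would reveal whether LAG3 tracks the infiltrate. To answer the original question, I would use LAG3 in situ hybridisation with CAIX and CD3 co-staining, or compare sorted malignant cells with sorted normal epithelium.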